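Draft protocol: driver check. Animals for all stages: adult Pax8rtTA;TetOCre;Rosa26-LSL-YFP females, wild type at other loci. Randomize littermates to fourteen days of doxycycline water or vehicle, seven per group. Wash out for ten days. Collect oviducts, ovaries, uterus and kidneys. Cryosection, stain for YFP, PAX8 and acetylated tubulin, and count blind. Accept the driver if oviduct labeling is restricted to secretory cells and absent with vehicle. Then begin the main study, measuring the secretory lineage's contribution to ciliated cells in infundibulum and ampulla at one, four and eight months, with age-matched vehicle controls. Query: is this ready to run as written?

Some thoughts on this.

What could put YFP in a ciliated cell without descent from a secretory cell? The driver might be active in ciliated cells themselves. The check tests that directly, with PAX8 and acetylated tubulin staining. Could Cre leak without doxycycline? Vehicle littermates would show it, and the age-matched controls cover slow leak over eight months. Could lingering drug extend the pulse? Ten days should be ample for useful clearance, and a short tail matters little over months.

Might real differentiation spoil the check? Some labeled cells could become ciliated during the twenty-four days before collection. Adult oviduct turnover is slow, so I expect few. That would also push toward rejecting a good driver, rather than accepting a bad one.

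What if the driver works but I see no label? Native YFP can be faint in sections, but the protocol stains for it. Kidney tubules respond strongly to this driver and provide a positive control. Could descendants lose the label when they switch off Pax8? That is unlikely. Recombination is permanent, and Rosa26 drives expression afterward. Incomplete labeling would lower the apparent contribution, but the blind counts supply the starting efficiency.

Does recombination in kidney or uterus threaten the long chase? It could if the mice carried floxed disease alleles. These carry only a neutral reporter, so I expect them to stay healthy. Will the check transfer to the main study? Both use adult females of the same genotype, and the collected oviducts include both regions of interest. Seven per group is reasonable for finding substantial leak or mislabeling.

I find no likely failure that the design leaves uncovered, and I am fairly sure of that. Yes, it is ready to run as written.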